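With at least one sleep-promoting Drosophila Gal4 driver expressed in both brain and ventral nerve cord, sleep changes during and after activation depend on different cells. Males in constant darkness sleep more than controls during a day of dTrpA1 activation, then less than controls afterward. Adding tsh-Gal80, which suppresses cord expression while sparing the brain pattern, leaves marked sleep induction but removes the later drop.

It is tempting to read such a drop as negative rebound, a homeostatic compensation for extra sleep. That reading risks crediting your brain neurons with an effect that requires other cells. Driver-only and effector-only controls cannot reveal this.

The drop requires cells that tsh-Gal80 represses, while the spared cells are enough to induce sleep. The repressed cells responsible are likely cord neurons, although peripheral sensory neurons remain an alternative. The drop is likely an after-effect of activating them rather than homeostasis, though Gal80 could instead hide a true rebound by making induced sleep shorter or shallower.

By default, repeat the activation with tsh-Gal80 before inferring homeostasis. Record one baseline day at 22°C, 24 hours at 29°C and one recovery day at 22°C, and score activation and recovery separately. This takes an extra stock and does not identify the individual cells behind either phase. A workable way to confirm suppression is to image a GFP reporter in brain and cord, with and without Gal80, using identical confocal settings.

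Without Gal80, the same driver also gives extra sleep followed by a drop in females. Males under a light-dark cycle gain no sleep, yet apparently still show the drop. Cha-Gal80 largely removes both phases, so it does not separate them. At least one wake-promoting driver causes comparable sleep loss in males with or without tsh-Gal80, but those males have no clear rebound to separate. The separation is unproven in females, under light-dark cycles and with other drivers, so check your own case.

Run flies with and without tsh-Gal80 side by side, each with parental controls, and directly compare the baseline-corrected effects in each phase. Interpret the drop only if sleep induction stays comparable. If the drop is unchanged despite confirmed cord suppression, cord expression is not needed, and homeostasis remains possible but unproven. If it shrinks or vanishes, report that tsh-Gal80-sensitive cells contribute, and do not use the original drop as evidence that your brain neurons engage sleep homeostasis.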